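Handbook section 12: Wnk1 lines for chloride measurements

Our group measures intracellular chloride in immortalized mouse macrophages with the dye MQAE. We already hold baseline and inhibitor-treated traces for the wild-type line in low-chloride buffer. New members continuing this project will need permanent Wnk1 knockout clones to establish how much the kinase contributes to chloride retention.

1. Start with macrophages lacking NLRP3, ASC or caspase-1. WNK1 loss promotes inflammasome activation, so wild-type parents rarely yield nulls, probably because of pyroptosis.
2. Edit Wnk1 and screen 30–40 clones by sequencing and immunoblot, because only about a fifth will be null. Record your yield, as this estimate is tentative.
3. Take controls from the same parent, so that the background matches.
4. If you need the inflammasome, expand floxed Wnk1 CreERT2 cells, give 4-hydroxytamoxifen for 48 hours and assay promptly. Skipping cloning leaves little time for selection.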